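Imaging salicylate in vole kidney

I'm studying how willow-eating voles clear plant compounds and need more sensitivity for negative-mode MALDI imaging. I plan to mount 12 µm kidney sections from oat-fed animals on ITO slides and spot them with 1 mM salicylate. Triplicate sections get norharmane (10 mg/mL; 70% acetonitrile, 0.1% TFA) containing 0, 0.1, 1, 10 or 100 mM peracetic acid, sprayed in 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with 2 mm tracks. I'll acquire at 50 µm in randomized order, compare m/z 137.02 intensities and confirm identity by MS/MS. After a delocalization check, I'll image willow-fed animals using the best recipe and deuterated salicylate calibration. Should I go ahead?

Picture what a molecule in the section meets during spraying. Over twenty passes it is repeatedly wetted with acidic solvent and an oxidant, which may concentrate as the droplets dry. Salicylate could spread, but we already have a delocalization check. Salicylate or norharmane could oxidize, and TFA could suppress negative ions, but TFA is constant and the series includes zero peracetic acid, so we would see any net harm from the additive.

As each droplet dries, the molecule must also be taken up among the growing matrix crystals, and the additive may change how they form. We therefore have possible gains and losses that both depend on dose. Which assumption about their balance is untested? By jumping tenfold, we assume that any peak is broad. A narrow one could fall between our points and leave no hint of where to refine.

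We cannot work out the curve from chemistry alone. What has been found experimentally with this matrix, on a small body of evidence, is that the gain sits near 5 mM. There is little effect at 1 mM, while 10 mM gives less signal than no additive, probably in part because excess additive makes crystals larger and uneven. We would likely pick nearly plain matrix and forgo the sensitivity we need.

We should spray triplicate spotted kidney sections with 0, 2, 3.5, 5 and 7 mM, examine the crystals on the tissue, and carry the best evenly coated recipe into the planned identity and delocalization checks.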